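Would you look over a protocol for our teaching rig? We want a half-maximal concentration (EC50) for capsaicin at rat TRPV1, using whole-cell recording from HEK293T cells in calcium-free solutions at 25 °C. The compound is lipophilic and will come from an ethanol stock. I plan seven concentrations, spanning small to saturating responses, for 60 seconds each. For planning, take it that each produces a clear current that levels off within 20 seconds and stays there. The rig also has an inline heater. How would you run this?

Run it at 25 °C with the heater off.

What decides this is whether every concentration gives a measurable, settled current before you move on. That condition fails for the cannabinoid C16 on the related channel, rat TRPV2, in HEK293T cells. Those currents are small without prior heating, and after heating they still rise for minutes at room temperature. Short applications underestimate them, so that assay uses one ramp to about 60 °C and then recording at 42 °C.

Your currents are clear and level within 20 seconds across the whole range, leaving 40 seconds to spare. Heating has nothing to fix, and it would itself activate TRPV1.

Here is the plan.

1. Prepare the seven dilutions in your calcium-free bath solution. Match the ethanol content in all of them and in the agonist-free solution, so that only capsaicin varies.
2. Establish whole-cell recording and compensate series resistance, since large currents cause voltage errors. Choose one measurement voltage and use it throughout.
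3. Record the baseline in the agonist-free solution.
4. Apply the concentrations in ascending order for 60 seconds each.
5. Average the current over the last ten seconds of each application and subtract the baseline.
6. Rinse the chamber thoroughly and take a fresh coverslip for the next recording, because all the cells in the bath will have been exposed.
7. Fit each cell's values to the Hill equation, I = Imax × cⁿ/(cⁿ + EC50ⁿ). Here c is the capsaicin concentration, Imax is the saturating current and n describes the steepness.
8. Average the log EC50 values across cells, and convert the mean and its confidence limits back to concentrations.

Go ahead with your schedule, and report the result as a steady-state EC50 at 25 °C, stating the voltage and the calcium-free conditions.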